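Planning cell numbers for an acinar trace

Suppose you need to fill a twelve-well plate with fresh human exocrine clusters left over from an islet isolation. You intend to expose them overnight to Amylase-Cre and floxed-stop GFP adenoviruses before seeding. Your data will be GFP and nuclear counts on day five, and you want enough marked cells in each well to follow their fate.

The avoidable loss comes from leaving the virus incubation at 37°C. Overnight exposure at 4°C yields more marked cells once the clusters are plated warm.

To prevent that loss, add each vector at 100 infectious units per cell and refrigerate overnight. Wash, transfer directly to the twelve-well plate, and count after five days at 37°C. Reserve a well for clusters given only the reporter. A normal yield is just short of a third of the cells, and a duct-like appearance is expected.

If there is almost no GFP, confirm that the cells were rewarmed, as they stay nearly dark while cold.

If labelling is modest, check that exposure lasted overnight and plating followed immediately. Three cold hours give less signal than three warm hours when clusters are scored after five days in warm suspension.

If the reporter-only well glows, fix that leak before assigning any cell an acinar origin.

With that control dark, use the cold-exposed, directly plated cells for the trace.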